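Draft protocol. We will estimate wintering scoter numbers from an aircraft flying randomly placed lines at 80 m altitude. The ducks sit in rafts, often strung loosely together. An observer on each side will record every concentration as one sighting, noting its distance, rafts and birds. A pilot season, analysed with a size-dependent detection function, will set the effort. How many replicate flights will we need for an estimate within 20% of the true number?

Comments. Oversampling the favourite feeding banks would be the usual concern, but random lines take care of that. I am more interested in who decides where a concentration ends. Whenever several things can be entered as one, the tally falls and each entry grows, though nothing has gone missing. RNA-coated magnetic beads stirred in water become fewer, bigger particles, probably linked by their RNA, while the mass of beads stays constant.

Your observers may each log part of a concentration beneath the aircraft, yet enter a similar distant one whole. The model would take this for a failure to see small, remote groups and add ducks already counted. Replication would only tighten the interval around an inflated number. For scoters this is a suspicion, so use the pilot to test it before scheduling flights.

1. Before fitting anything, plot sightings, rafts per sighting, total rafts and total birds in equal-width distance bands.
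2. Bootstrap transects to see whether a few huge rafts could conceal a decline.
3. Where totals stay flat, use a strip transect: divide birds inside the strip by 2wL, with w the half-width and L the distance flown. If totals fall, narrow the strip or fit detection to individual rafts.
4. Set replication from the variance of that estimator, reporting a relative index unless you know what fraction of birds is seen.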